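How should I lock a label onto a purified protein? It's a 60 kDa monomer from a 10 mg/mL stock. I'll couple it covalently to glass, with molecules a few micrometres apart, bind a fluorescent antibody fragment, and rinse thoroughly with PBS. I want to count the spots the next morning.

Best answer: Any chemistry applied before a measurement may move things around. Even fixed nuclei shrink when plunged into acid, for unknown reasons. With purified protein in solution, 1% formaldehyde can cause aggregation and disrupt assemblies within 10 minutes, which is why 1-10 mM BS³ is preferred for scattering work. For you, clumping would merge spots and lower the count.

But molecules must meet to clump. Yours will be anchored hundreds of their own diameters apart, with the free protein washed away. Each can reach only the label already bound to it, which is the link you want.

Ordinary fixation is fine. Apply 1% formaldehyde in PBS for 10 minutes, rinse, and store the slide cold and dark until you count.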